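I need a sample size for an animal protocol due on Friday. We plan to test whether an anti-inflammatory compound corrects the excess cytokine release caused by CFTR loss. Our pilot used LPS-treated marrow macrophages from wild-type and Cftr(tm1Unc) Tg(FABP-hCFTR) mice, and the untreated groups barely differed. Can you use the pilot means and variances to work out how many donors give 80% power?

That pilot cannot supply your effect size. Macrophages from this strain express the human CFTR transgene meant for the gut, so both groups probably contain CFTR. Functional rescue is unproven, but extra donors cannot resolve that doubt.

Request a new pilot using transgene-free Cftr-null mice and wild-type littermates. Confirm deficiency in the differentiated macrophages by RT-qPCR for human CFTR and the disrupted mouse region, plus an antibody recognizing both proteins. Measure the LPS response in those cells, and size the compound experiment from that difference and variance.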